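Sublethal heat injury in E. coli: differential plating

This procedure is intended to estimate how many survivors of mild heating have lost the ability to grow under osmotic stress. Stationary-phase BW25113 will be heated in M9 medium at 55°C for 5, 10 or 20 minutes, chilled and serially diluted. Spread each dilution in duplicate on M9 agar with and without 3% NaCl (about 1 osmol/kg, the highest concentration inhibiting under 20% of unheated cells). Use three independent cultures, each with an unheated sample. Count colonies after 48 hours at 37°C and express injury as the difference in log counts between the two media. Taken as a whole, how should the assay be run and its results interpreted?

Your cells enter the heat in stationary phase, already stress-hardened. Over 5 to 20 minutes at 55°C, they accumulate damaged membranes, proteins and ribosomes. Chilling stops the heating, and they then wait in diluent before reaching the agar.

Could they repair during that wait and lose the state you want to measure? In warm M9 with glucose, an hour or more could allow appreciable recovery. However, repair needs energy and synthesis, both very slow on ice, and a few minutes of pipetting is too short to matter much. Both plates also receive cells from the same tube, with the same history.

On plain M9 agar, a damaged cell can repair and then divide. On salt, it loses water within seconds and must accumulate potassium and glutamate, then make trehalose, which is difficult with leaky membranes. It meets this challenge before it has had time to recover, just as you intend. Some cells might only be delayed and be missed at 48 hours. Your salt calibration shows that healthy cells cope, though heated ones will lag longer. Late colonies would have to equal those already counted to shift the result by 0.3 log, so they are more likely to trim a substantial gap than erase it. Rechecking the plates at 72 hours would show this.

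Run the assay as planned, keeping samples cold and plating both media promptly. For each culture and time, calculate log count without salt minus log count with salt, then subtract that culture's unheated difference, which should be under about 0.1 log. A corrected difference d gives an injured percentage of 100 × (1 − 10^−d), so 0.3 log means about 50% and 1 log means 90%. Report this as the salt-sensitive share of survivors recoverable on M9, alongside total survival, and treat blank salt plates as giving a lower bound on injury.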